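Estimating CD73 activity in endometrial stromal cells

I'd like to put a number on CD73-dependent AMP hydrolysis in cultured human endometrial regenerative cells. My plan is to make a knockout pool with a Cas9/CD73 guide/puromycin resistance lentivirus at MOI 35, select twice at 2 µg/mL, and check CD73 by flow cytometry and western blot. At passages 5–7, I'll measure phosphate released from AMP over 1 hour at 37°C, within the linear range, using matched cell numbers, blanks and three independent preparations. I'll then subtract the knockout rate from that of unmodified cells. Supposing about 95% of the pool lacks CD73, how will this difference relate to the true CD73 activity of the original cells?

I can write the unmodified rate as CD73 activity plus background from other phosphatases. The pool has that background plus about 5% of the CD73 activity, so subtraction leaves about 95%, provided the background stays similar.

Could the virus itself change CD73? Transduction at MOI 35 could provoke a stress response, but my reference cells never see virus, and knockout cells cannot raise an enzyme they no longer make. Only the remaining 5% can respond. Even doubling their expression would move my estimate from 95% to just 90%, and flow cytometry would show the brighter cells.

I also wonder whether puromycin, Cas9 or any polybrene changes the background, perhaps by selecting cells with different alkaline phosphatase activity. Acute effects should fade with washing and passaging, and CD73 usually dominates AMP hydrolysis in these mesenchymal-type cells. If background were roughly a tenth of CD73 activity, even a 50% change would shift my answer by only five percentage points. A high knockout rate would alert me to a larger contribution.

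Finally, medium and PBS carry phosphate, serum carries nucleotidase activity, and AMP can contain free phosphate. Washing into phosphate-free buffer removes the first two, while substrate-only and cell-only blanks cover contamination and leakage. Working in the linear range deals with substrate depletion.

I expect the difference to be a good, slightly low estimate, at about 95% of the original cells' CD73 activity under these assay conditions. I can divide by 0.95 for an approximate correction, using the CD73-negative fraction measured at the passage assayed.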